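You might conclude that low oxygen leaves natural killer cells unharmed, since after a week in mixed blood cultures they can release granules normally and make more interferon than controls. Yet both responses are suppressed on day three. The interferon reversal probably comes from controls dividing and losing output.

You might likewise call a gene deletion inefficient after examining mouse testes late. But sperm precursors that lost an essential gene have died, leaving those that escaped. In both cases, changes during the wait conceal an early effect.

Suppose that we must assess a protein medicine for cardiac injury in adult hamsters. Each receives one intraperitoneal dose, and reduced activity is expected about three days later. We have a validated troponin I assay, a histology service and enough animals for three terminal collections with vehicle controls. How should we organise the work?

Again, days separate the trigger from the obvious outcome, giving evidence time to disappear. Troponin leaves the blood much as those deficient cells leave the testis, and, like granule release, it could look normal despite harm. We could wrongly pass the medicine.

In mice, markers can be high before illness and normal during it, with damage persisting, probably because leakage declines. Even there, laboratories differ on whether troponin falls after 36 hours or holds through 48. For hamsters, we have only a suspicion to test. Collect at 6–8, 24 and 48 hours, bleeding controls identically, and limit any negative conclusion to those times. Keep heart tissue for electron microscopy too, as routine sections may miss the injury.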